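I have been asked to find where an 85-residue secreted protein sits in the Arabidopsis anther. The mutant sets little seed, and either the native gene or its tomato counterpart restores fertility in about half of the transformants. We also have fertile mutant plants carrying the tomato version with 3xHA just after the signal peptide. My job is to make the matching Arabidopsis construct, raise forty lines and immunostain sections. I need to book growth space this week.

Forty lines of one construct could all be useless. Both genes restore fertility, but tolerating a tag depends on terminal packing, charge and processing, which can diverge while function stays the same. The Arabidopsis fusion might be completely inactive and still stain in the right place.

I will divide the space among the requested fusion, a single HA version and a C-terminal version, avoiding important residues where I know them. The tagged tomato lines stay in cultivation.

For a 95% chance of at least one rescuer, I need ln(0.05)/ln(1 − p) lines, where p is the fraction of untagged lines that rescue. At p = 0.5, that rounds up to five per construct, assuming equal activity. I will count seeds beside wild type, the mutant and the untagged complement, and check secretion and size. Only rescuing constructs get expanded. If several lines secrete intact protein without rescuing, I redesign.

Should every Arabidopsis fusion fail, I will stain the tomato fusion and call it a surrogate. Either way, I will check the location by blotting anther fractions for the untagged native protein, with compartment markers and a cell rupture control.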